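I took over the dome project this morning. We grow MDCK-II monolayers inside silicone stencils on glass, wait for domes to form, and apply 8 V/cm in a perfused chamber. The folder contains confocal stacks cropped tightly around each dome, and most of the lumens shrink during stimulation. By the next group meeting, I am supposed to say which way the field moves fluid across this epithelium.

The natural first move is to plot the volumes and call the shrinkage basal-to-apical transport. But this field also sets the whole sheet migrating, which probably pulls the rims open. A dome could empty even while its cells move fluid inward, and more replicates would just repeat the error.

I need the sheet to stand still. I'll titrate LY294002 on flat monolayers at 8 V/cm, aiming for zero velocity along the field. Partial PI3K inhibition at about 25 µM should do it, whereas double that can send cells backward. The stencils must come off because they can absorb the drug. I'll preincubate for an hour, perfuse the same dose, and run field and sham with and without it.

I'll also widen the images to track each dome's neighbors. Only domes below a speed cutoff, chosen from shams with volumes hidden, will count toward transport. I expect those to swell relative to drug-treated shams. Since the inhibitor might affect transport too, I'll claim only a direction and list the moving domes separately.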